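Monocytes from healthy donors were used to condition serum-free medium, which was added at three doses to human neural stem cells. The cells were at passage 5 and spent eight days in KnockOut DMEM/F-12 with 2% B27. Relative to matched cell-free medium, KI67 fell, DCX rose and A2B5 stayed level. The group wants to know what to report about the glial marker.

A hasty "no glial effect" would be wrong if the cultures could not show one. Staining reflects both the stimulus and the cells' responsiveness. Neurobasal/B27 can mask differentiation, and long passaging can remove the glial response, while KI67 falls regardless. It follows that flat markers under either condition need repeating below passage 10 in KnockOut DMEM/F-12 with B27.

These cultures were already at passage 5 in that medium, so neither cause applies. Compare each dose with its control as usual, and report no detectable A2B5 increase under these conditions, with confidence intervals.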